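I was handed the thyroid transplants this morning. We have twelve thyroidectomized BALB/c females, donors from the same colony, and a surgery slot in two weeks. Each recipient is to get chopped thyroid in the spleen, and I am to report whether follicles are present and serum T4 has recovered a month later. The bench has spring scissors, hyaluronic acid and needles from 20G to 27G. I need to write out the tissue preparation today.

My instinct is to chop finely so that the centers get oxygen. But splenic grafts regain blood flow in about two days, and every cut tears follicles and capillaries. If the outer 0.05 mm is ruined, the intact share is (1 − 0.1/d)³ for width d in millimeters, or about an eighth at 0.2 mm and nearly two thirds at 0.7 mm. That is only a model, but it would explain why very fine pieces disappear while 0.5–0.7 mm pieces last.

So I will cut to 0.7 mm, suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid, and use the 20G. Its bore is about 0.6 mm, but thyroid squeezes through, so I must resist trimming. Going bigger risks bleeding. If pilot mice bleed anyway, I will use 0.5 mm and a 23G. Moving the spleens under the skin next week should ease injection.

The evidence is slim and labs disagree, so I will check both sizes at equal mass, counting follicles in serial sections and measuring T4 at four weeks.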